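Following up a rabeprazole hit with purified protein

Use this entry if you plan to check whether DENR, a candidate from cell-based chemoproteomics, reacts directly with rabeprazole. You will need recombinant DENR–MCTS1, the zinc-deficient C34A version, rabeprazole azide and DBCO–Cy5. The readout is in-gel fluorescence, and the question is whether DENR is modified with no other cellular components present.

Most people would try probe alone, which gives weak, smeared DENR and labelled MCTS1.

1. Add at least 1 mM N-ethylmaleimide (NEM) alongside 2 µM probe for 10 minutes. The zinc site labels despite the blocker, and unquantified gels show a brighter, tidier band. Live cells still get NEM afterwards.
2. Quench a parallel reaction immediately after labelling, because neither order is a proven winner.
3. Click, then run without reductant to preserve the disulfide.
4. Use the cleaner order, and accept the hit if the band nearly vanishes with C34A and without probe.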